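A DNA chemist naturally assumes that a folded strand outruns an unfolded one on a gel, so slower bands must hold several strands. Yet some guanine-rich strands fold alone into shapes that lag just as much. Judged by position, they are counted as multistranded.

A microbiologist likewise expects one plasmid per band. But a large circular plasmid, cut open so that it enters the gel, can land on a linear one of similar length, and two are recorded as one. In both cases, distance travelled has been mistaken for identity.

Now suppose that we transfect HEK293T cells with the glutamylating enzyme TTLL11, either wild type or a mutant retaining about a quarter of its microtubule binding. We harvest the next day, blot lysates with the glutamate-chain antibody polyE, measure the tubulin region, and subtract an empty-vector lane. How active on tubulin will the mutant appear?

It will appear more active than it is. The tubulin region is our crowded stretch of gel, and its extra occupant is an unidentified substrate between α- and β-tubulin. No analogy could tell you this, but that substrate stays glutamylated when microtubule binding fails. If it supplied 40% of the wild-type signal and held constant, a true activity of 20% would read as 52%. Subtracting empty vector cannot help, since TTLL11 itself makes the signal.

Unlike equal-length plasmids, these proteins can be pulled apart. Run a tubulin-resolving gel, and find α and β with their own antibodies, because the first polyE band below α is the stranger. Draw three boxes, compare β normalised to total tubulin, and report the middle band separately.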